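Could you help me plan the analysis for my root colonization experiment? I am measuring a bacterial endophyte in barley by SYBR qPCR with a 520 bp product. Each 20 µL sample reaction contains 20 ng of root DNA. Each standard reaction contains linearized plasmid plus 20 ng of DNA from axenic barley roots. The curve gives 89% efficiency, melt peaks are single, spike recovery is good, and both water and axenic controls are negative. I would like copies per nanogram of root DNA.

In long-amplicon SYBR assays, efficiency can depend on how much total DNA a well contains. Trouble arises when standards hold almost none and samples hold plenty, because the standards lag and sample counts come out high. Your standards and samples both contain 20 ng of root DNA, or 1 ng/µL, so that difference is absent. You have no reason to add further carrier, and the ordinary standard curve analysis is appropriate.

1. Apply one threshold, within the exponential phase, to standards and samples.
2. Fit the standards to Cq = m × log10(copies) + b.
3. Calculate each sample's copies as 10^((Cq − b)/m).
4. Divide by 20 to obtain copies per nanogram of root DNA.
5. Average the technical replicates, and summarize variation using plants as the independent units.

Flag any sample below your lowest reliable standard as below the quantification limit, and keep a standard series and both negative controls on every plate. Your spike recovery already addresses inhibition, so you can go ahead and report the results.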